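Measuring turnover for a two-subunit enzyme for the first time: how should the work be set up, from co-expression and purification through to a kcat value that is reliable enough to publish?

Build the work around knowing your active enzyme concentration, since that usually limits the accuracy of kcat. Co-express both subunits from one vector, tag the less abundant one, and purify by affinity and gel filtration. Confirm stoichiometry by SEC-MALS or mass photometry, then freeze single-use aliquots. If either subunit forms a stable homodimer of similar size to your complex, it can copurify unnoticed, so measure the subunit ratio by quantitative mass spectrometry, assay the homodimer separately and correct for its share. Measure A280 and, if possible, titrate active sites with a tight inhibitor or burst assay.

At fixed temperature and pH, check that rate is proportional to enzyme concentration, because dilute complexes can dissociate. Measure initial rates below 10% conversion at eight to twelve substrate concentrations spanning 0.2 to 10 times Km, with cosubstrates saturating. Include product standards, no-enzyme blanks and an inactive mutant.

Fit by nonlinear regression and divide Vmax by active-site concentration. Report the mean and standard deviation from three independent preps, stating whether you assumed full activity.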